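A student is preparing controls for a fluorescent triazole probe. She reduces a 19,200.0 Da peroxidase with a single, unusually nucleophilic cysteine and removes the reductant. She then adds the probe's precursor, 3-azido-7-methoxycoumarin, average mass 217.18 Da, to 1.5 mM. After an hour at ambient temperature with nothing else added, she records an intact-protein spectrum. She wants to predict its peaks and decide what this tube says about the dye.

**Question 1. Which masses should she look for?**

She should look for remaining parent at 19,200.0 Da, a sulfenamide at 19,389.2 Da and a sulfur-loss species at 19,167.9 Da. Predicting the parent alone overlooks direct thiol attack on the azide, which needs neither copper nor alkyne. Nitrogen leaves, so the gain is 217.18 − 28.01 = 189.17 Da. The loss is 32.06 Da, distinct from dehydroalanine's 34.08 Da, and requires a window reaching below the parent.

**Question 2. How can she establish how much reacted?**

She must measure it over time, because the precedent covers just one cysteine and one azide. Vehicle-treated and thiol-capped protein should show neither product. She should also reduce the source energy. If the adduct gains at the expense of the lighter peak, it is probably fragmenting, and counting it alone underestimates modification.

**Question 3. Does this tube test whether the fluorophore labels protein?**

It does not, because the precursor has a reactive group that the finished probe lacks. The matching aminocoumarin is a suitable control.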